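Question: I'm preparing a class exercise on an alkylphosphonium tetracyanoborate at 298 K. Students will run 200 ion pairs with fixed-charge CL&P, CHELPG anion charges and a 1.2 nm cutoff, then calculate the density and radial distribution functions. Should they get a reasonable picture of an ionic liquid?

Best answer: Charges fitted to the surrounding potential are least certain for atoms deep inside an ion, such as your boron and carbons, so it's worth asking whether anything in the model could magnify their errors. Induced dipoles probably do. In Drude-polarizable CL&Pol, this same charge scheme makes tetracyanoborate cluster and cuts diffusion four- to sevenfold, which is why dipole-corrected Hirshfeld (ADCH) charges are used there.

That failure appears when polarizability is added, however, and your students are running fixed charges. Nothing in their boxes develops an induced dipole, and CHELPG gives reasonable results for this liquid at that level.

Expect a sensible density and the familiar alternating shells of counterions and like ions. Keep the charges, equilibrate at constant pressure until the volume settles, and have the class analyse the rest of the trajectory.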